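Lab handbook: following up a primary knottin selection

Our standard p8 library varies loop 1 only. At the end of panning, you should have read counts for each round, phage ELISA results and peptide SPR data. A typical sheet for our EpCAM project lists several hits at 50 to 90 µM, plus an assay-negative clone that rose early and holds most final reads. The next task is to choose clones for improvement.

1. Keep the early, dominant clone alongside the best measured binder. Avidity can enrich binding below both assays' limits, so demanding a positive result may discard the parent that would improve most.

2. Titrate its phage and compete with a confirmed peptide. Inhibition suggests overlap, but a negative result allows another site.

3. Scan every non-cysteine position individually with NNK, sequencing before and after two pooled panning rounds. This reveals residue preferences without needing a Kd.

4. Pan without EpCAM too, and abandon the clone if recovery and preferences match. Evidence for rescue is limited, and some abundant clones merely grow well.

5. Fix loop 1 and fully randomize each other loop separately on p8. This seeks new contacts while preserving avidity.

6. Test about ten improved clones on p3, keeping those above twice ELISA background. Diversify their useful secondary loops fully and loop 1 softly to refine binding. If none is detectable, stay on p8 or change parents.

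7. Measure several folded synthetic descendants by SPR, because equal ELISA signals need not mean equal affinities.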